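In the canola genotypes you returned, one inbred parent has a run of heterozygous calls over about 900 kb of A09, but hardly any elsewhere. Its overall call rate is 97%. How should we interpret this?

My best bet is residual heterozygosity, a short segment that never became fixed during inbreeding, or that still segregates among plants if the sample was pooled. One isolated block argues against contamination or poor DNA, and the 97% call rate is no cause for concern.

The main alternative in canola is a duplication or homoeologous exchange, probably involving C08 or C09. Signal from related copies can then make a true-breeding line appear heterozygous.

The quickest check is the raw data across the block. True heterozygotes should sit in the normal heterozygous array cluster, or show balanced alleles at normal read depth. Shifted clusters, altered intensity or depth, or a local excess of missing calls suggest a structural change.

To settle it, genotype about 12 to 20 selfed progeny individually with two or three markers from the block, ideally from the sampled plant. Real heterozygosity will segregate roughly 1:2:1, whereas a fixed duplication will make every plant look heterozygous again.

If it segregates, keep a homozygous plant as your seed source, and check which haplotype each existing F1 inherited. If it doesn't, set those calls to missing and follow the region with flanking markers specific to the A genome. The parent remains usable either way, though the block deserves a closer look if it overlaps a QTL you care about.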